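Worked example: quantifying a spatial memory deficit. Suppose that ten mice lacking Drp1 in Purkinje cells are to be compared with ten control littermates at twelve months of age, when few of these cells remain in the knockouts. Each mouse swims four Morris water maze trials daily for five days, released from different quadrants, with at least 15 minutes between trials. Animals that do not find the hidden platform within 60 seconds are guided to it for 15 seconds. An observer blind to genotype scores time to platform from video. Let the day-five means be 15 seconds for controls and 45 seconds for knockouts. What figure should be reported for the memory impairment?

The subtraction gives me 30 seconds, or a threefold longer latency, but I need to ask what that time measures. Reaching the platform requires a mouse to know where it is, swim there and climb on. These knockouts have lost most of their Purkinje cells, the sole output of the cerebellar cortex, so I expect substantial ataxia at twelve months.

Could poor movement explain a gap this large? At a rough speed of 20 cm per second, a control covers three metres in 15 seconds. A knockout following the same route would need to slow to about 7 cm per second to take 45 seconds. That is severe, and ataxic mice can swim better than they walk. However, two-thirds of normal speed along a path twice as long, through poor steering, gives the same result with memory intact. That is plausible for this lesion, so movement could account for much or all of the difference. Blind scoring would not separate the two.

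I could recover more from the videos by tracking speed, path length and initial heading. I would also check the very first trial, before either group knew the location, although the 60-second ceiling could hide a difference there. Visible-platform trials would show whether the delay persists when no location needs remembering. A probe trial without the platform would show whether knockouts favour the correct quadrant above the 25% chance level, which depends less on speed. If swimming is badly affected, I would use a less demanding task, such as object-location recognition.

I would report no figure for memory impairment from these data. The supportable statement is that day-five escape latency was 30 seconds longer in knockouts (45 versus 15 seconds), with motor impairment a likely major contributor. A memory deficit may coexist, but this design neither establishes nor quantifies it.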